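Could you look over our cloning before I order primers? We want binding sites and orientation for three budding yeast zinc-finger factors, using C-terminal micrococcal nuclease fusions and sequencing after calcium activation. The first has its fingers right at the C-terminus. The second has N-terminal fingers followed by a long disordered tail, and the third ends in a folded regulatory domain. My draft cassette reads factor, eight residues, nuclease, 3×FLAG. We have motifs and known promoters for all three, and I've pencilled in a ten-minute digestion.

Make one change before ordering: move 3×FLAG in front of the nuclease. Eight vector residues, the epitope and a few joining residues give a mostly hydrophilic linker of about 33. Your present eight need not give sharper or more directional cuts, and could give none. The third factor worries me most, since its last domain may hold the enzyme away from DNA. That explanation is plausible but unproven, and few proteins have been examined.

Next, choose ends individually. The first factor's C-terminus is a good candidate for one-sided cutting. The second factor's tail probably sets the reach whatever linker you use, so make an N-terminal fusion too. For the third, inspect the domain arrangement and favor whichever end lies closer to bound DNA.

Verify expression by FLAG blot. If you remain curious about eight residues, run both lengths for each factor. An expressed fusion that fails to cut needs a longer linker before you can say anything about binding.

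Replace the ten-minute digestion with one of about 30 seconds, and treat a free nuclear nuclease strain identically. Both your site list and orientation calls should come from this sample. Longer digestion can add poor-motif peaks that may merely neighbor real sites, so accept those only with independent evidence.

For analysis, take motif matches at p < 0.001, since weaker ones can lack asymmetry. Put them on the same motif strand and average fragment ends at each base in 100 bp windows. Scale each library by genome size/mapped fragments and subtract the control.

Finally, check that known sites clearly exceed random regions, typically by around an order of magnitude or more, and compare the two flanks. A dominant flank reveals orientation. Equal flanks are a reason to try the opposite terminus, and do not show that the factor binds both ways.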